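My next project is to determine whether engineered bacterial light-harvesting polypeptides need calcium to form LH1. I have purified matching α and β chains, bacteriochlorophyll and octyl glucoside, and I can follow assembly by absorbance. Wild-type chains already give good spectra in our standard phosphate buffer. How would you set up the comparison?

Change the buffer first, aiming for an ionic strength near 0.02 M. Weakly assembling constructs may show no calcium-free complex at just 0.06 M, creating an apparent requirement. Standard 50 mM phosphate is around twice that and also precipitates calcium. Wild type tolerates phosphate, so your good spectra offer no reassurance.

Use 435 mg Tris base plus 221 mg Tris hydrochloride per 100 mL, with neither added salt nor back-titration. Account for all ions, including chelators, using I = ½Σcz², with c as molarity and z as charge.

Mix your chains with pigment, then step the detergent down from 0.9% through 0.75% to about 0.64% to optimize B820. Cool three portions to 4 °C: one unchanged, one with 5 mM CaCl₂, and one with 15 mM NaCl to match it in ionic strength. Judge B820 and LH1 yields against free pigment, noting wavelengths separately. These salt limits are provisional, so also run increasing NaCl concentrations.

If complexes form without calcium, state any fold enhancement and the ionic strength. Otherwise, claim only that you detected none in those conditions.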